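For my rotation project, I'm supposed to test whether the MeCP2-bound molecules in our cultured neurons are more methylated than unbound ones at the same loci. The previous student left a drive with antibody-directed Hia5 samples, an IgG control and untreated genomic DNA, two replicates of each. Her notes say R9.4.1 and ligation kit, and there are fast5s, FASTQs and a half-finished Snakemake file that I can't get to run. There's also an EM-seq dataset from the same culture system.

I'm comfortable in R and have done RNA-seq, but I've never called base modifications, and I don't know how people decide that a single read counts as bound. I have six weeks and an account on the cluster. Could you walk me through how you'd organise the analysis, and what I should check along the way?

I'd call each mark separately from the fast5s, classify reads by m6A, then compare CpG methylation within each locus. The main trap is that Megalodon's all-context model reports both marks but miscalls CpGs near m6A, so bound reads can look differently methylated purely because they are labelled. Use Nanopolish or nanoHiMe for CpGs, as both tolerate m6A much better.

1. In week one, back up the drive and set the Snakemake file aside. The FASTQs almost certainly lack modification calls. On a small subset, basecall on a GPU with Guppy's high-accuracy model, align with minimap2, then run nanopolish index and nanopolish call-methylation. Call m6A in roughly 50 bp windows with nanoHiMe, or average Megalodon's adenine probabilities per window. Ask the cluster staff about a container, as these tools are old.

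2. In week two, process everything identically and join the calls in R by read ID and position. Count CpG log-likelihood ratios (LLRs) of at least 1.5 as methylated and at most -1.5 as unmethylated, excluding the rest. Closely spaced CpGs share one call. Check that untreated CpG methylation tracks EM-seq, replicates agree and antibody labelling exceeds IgG. Aim for at least 20x at tested loci.

3. In week three, define bound reads. There is no standard cutoff, so start with the fraction of m6A-positive windows in fully spanned 500 bp to 1 kb regions. A nanoHiMe LLR of 32 is a stringent starting threshold, which you can tune against IgG. Call reads bound above the 95th percentile of IgG at comparable loci. MeCP2 binds widely and labelling is incomplete, so "unbound" really means "not detectably labelled".

4. In week four, measure any remaining artefact. Compare labelled and unlabelled reads, including IgG, where EM-seq shows nearly zero or complete methylation. If they differ, drop CpGs within about five bases of a same-strand adenine from all reads, and check that the differences vanish. If too few sites survive, mask only around called m6A and recheck.

5. In week five, calculate bound minus unbound methylation at loci with at least five reads per class, separately for each replicate. Shuffle labels within locus and strand for a null, and repeat with IgG to assess accessibility effects.

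6. Use week six to vary thresholds and write up. If coverage is thin, pool within-locus differences across regions.

Limit your conclusion to CpG modification, since MeCP2 also binds neuronal mCA, and neither these callers nor standard EM-seq separates 5mC from 5hmC.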